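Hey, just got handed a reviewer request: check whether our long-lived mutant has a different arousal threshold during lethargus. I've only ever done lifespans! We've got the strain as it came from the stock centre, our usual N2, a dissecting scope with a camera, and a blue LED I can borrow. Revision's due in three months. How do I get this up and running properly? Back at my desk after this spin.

Measure latency to move after blue light. Start backcrossing to your N2 now (four to six rounds), since background mutations can affect arousal, and pilot meanwhile. Genotype the mutant, N2 and crossing males for fln-2(ot611), a background allele that extends lifespan and may mask lethargus defects. If present, cross it out using verified N2, keeping your mutation, and recheck lifespan.

1. Single late L4s onto thin lawns at 20°C. Time lethargus from when pumping stops, as your mutant may develop slowly.
2. Film under dim red light and adjust the LED until lethargus N2 respond in roughly 10 to 20 seconds, then fix its position.
3. Test each worm once, 30 minutes into lethargus and while motionless, with a 60-second cutoff.
4. Score about 30 per genotype, blind, across three days.
5. Include sham trials for spontaneous waking, and awake L4s to catch general sluggishness.

If awake mutants respond poorly to light, try dilute octanol on a hair instead, timing reversals.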